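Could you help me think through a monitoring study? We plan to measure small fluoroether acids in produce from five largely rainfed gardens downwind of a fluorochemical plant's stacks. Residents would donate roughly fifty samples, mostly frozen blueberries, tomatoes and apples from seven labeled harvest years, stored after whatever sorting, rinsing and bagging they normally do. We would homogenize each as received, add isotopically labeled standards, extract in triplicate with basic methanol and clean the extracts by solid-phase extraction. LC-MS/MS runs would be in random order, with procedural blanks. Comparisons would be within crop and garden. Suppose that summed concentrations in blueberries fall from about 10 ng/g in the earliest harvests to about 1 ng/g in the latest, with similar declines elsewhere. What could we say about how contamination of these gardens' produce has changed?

You could say that these acids fell roughly tenfold in the sampled gardens' produce, as residents kept it for eating, over the years covered.

Uneven rinsing might seem to threaten that comparison. However, to create the trend, about 90% of the residue would have to be washable, and several households would all have had to shift towards thorough washing. These small, water-soluble acids enter through roots and move into plant tissue, and rain will already have removed much of any loose surface deposit. Comparing within crop and garden also largely holds household habits constant. Rinsing could add some scatter, but it is an implausible explanation for such a large, shared decline.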